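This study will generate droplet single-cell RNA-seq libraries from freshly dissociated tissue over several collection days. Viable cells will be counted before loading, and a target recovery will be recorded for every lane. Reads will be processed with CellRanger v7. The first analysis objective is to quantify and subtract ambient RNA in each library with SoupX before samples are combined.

Cell calls will be reviewed before correction. Automatic calling can admit thousands of probable empty droplets, which can push the contamination estimate several times too high and lead to loss of true expression.

Libraries showing both excess calls and a distinct low mode in log UMIs will be reprocessed with `--force-cells` at 1.2 times target recovery. We will increase this value if the low mode disappears, because its presence indicates that the cutoff lies beyond the intact cells. We will not force libraries whose loading counts are doubtful.

Each reprocessed library will receive its own UMI threshold at the minimum between modes. Barcodes beneath it will be excluded unless provisional clustering reveals markers specific to them. Retained cells will be reclustered and passed to SoupX alongside the unfiltered droplet matrix.

Any `autoEstCont` estimate far above 10% will prompt another review of the calls. Because support for this approach is limited, we will repeat estimation at 1.1 and 1.3 times target and apply `adjustCounts` once the estimate is stable.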